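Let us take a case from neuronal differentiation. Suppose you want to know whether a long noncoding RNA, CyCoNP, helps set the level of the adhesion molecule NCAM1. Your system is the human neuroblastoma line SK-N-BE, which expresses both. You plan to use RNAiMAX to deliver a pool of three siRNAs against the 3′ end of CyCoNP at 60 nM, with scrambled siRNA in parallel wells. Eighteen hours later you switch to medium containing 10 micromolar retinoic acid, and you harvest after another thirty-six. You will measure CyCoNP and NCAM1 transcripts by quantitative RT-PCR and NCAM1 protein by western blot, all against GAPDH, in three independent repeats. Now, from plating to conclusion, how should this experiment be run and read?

We can run the experiment as planned and read it in two steps, asking first whether CyCoNP fell and then whether NCAM1 changed with it. If the knockdown works and both NCAM1 mRNA and protein drop reproducibly, we have evidence that CyCoNP helps maintain NCAM1 during early differentiation.

We plate equal numbers of cells so that they are subconfluent at transfection, and give parallel wells 60 nM of either the pool or the scrambled siRNA, with equal RNAiMAX. At eighteen hours both receive retinoic acid, and thirty-six hours later we collect RNA and protein from matched wells. We include controls without reverse transcriptase, keep the blots within their linear range, and express each result relative to the scrambled control from the same repeat. The three independent repeats are our units for statistics, using paired ΔCt values for the transcripts.

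We might wonder about the retinoic acid, which changes many genes and can itself raise NCAM1. However, both groups receive the same dose for the same time, so its effect is already part of our baseline. GAPDH would mislead us only if the knockdown changed it, and similar Ct values from equal RNA inputs will tell us that it has held steady. The timing is also reasonable, since siRNA silencing usually lasts several days and we harvest at fifty-four hours.

With CyCoNP substantially depleted, lower NCAM1 mRNA and protein point to positive regulation of transcript abundance, while a rise points to repression. A change in protein alone suggests an effect on translation or protein turnover. If neither moves, we have no evidence of regulation at this depth and duration of knockdown. A positive result would then lead us to confirm it with individual siRNAs or a rescue, and to ask whether CyCoNP acts on NCAM1 directly or through the wider differentiation programme.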